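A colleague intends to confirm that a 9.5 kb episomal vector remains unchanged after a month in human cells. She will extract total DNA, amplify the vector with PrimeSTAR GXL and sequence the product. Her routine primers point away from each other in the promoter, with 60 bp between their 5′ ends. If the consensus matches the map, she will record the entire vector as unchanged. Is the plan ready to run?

A verdict of "unchanged" would include promoter bases that she never read. The 60 bp gap will be absent from her product, and both binding sites will carry the sequence of the primers.

She should add an inward pair, at non-overlapping unique sites with 5′ ends about 130 bp apart. This may look certain to give only a tiny amplicon, but with her enzyme and vector size it also gives the full circle plus the overlap, leaving no gap. Sub-picogram amounts of plasmid suffice amid cellular DNA. As a rough guide, she should expect slightly less long product than usual.

It isn't established that the internal copies of the primer sites retain mismatching variants. Trimming terminal primer sequence from reads is worth trying, but important calls there need independent confirmation.

I recommend running both pairs on a dilution series. If only her routine pair gives a long band, she should keep it and add a short PCR covering its sites and gap. If the inward pair gives one, she should gel-purify and sequence that band.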